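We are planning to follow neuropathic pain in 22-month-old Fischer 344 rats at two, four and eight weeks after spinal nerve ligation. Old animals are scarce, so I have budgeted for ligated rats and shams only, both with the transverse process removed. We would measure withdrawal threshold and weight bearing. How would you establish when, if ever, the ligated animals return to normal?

Reserve some rats of the same age to stay unoperated, because matching the shams need not mean being normal. Both your readouts can miss operated-side hyperalgesia in young male Wistar shams at two weeks. That excess is undetectable by four weeks, but the evidence across labs is mixed, and you will have to establish the course in old Fischers yourself.

Test everyone at baseline and each time point. One serviceable protocol, which needs approval for repeated painful stimulation, uses ascending plantar filaments from 0.008 to 100 g, five applications each, at least 5 s apart. From coded videos that conceal the back, score nothing as 0, slight muscle contraction as 1, withdrawal as 2, moving away as 3, and licking or biting as 4.

Take the area under the mean score-force curve above both preoperative threshold and score 1.2, and subtract baseline, preserving negatives. Accept sham recovery on this measure only where ligated rats score high and the upper confidence limit for sham minus unoperated is below a margin based on unoperated retest variation. Rebudget for three groups.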